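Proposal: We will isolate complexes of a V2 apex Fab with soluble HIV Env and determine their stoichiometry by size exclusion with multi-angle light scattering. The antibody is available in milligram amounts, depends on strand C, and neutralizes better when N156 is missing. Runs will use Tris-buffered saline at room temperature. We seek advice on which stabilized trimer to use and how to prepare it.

Review: You will be counting sites by filling them, in a region where subunits press together. Sites enclosed by their neighbors tend to go uncounted. Similarly, clumped proteins can seem to lack their lipid anchors in a detergent extraction, probably because the lipid lies inside the clump.

In a tightly closed trimer, adjacent protomers may exclude your Fab. You could find unbound trimer plus a small Fab-protomer peak and wrongly report disruption. I can only suspect this for chromatography, as the limited evidence comes from EM.

The neutralization gain suggests that your Fab needs occluded-open Env, splayed but still trimeric. Try N156Q, leaving N160 and other stabilization in place. Measure PGT145 binding before purifying with it, because some N156 mutants bind badly and yield more non-native particles. If necessary, consider 2G12, provided it binds, then size exclusion. Confirm intact trimers by EM before adding Fab, and run the parent alongside. A rescue should appear as extra mass on the mutant trimer.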